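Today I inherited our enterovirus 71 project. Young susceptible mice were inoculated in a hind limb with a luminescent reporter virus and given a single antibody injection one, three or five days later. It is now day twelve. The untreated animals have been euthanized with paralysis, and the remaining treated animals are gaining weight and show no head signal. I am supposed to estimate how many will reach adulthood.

These images arise when enough infected cells emit enough light to pass through tissue. A dark head therefore says little about small brain burdens or virus still replicating in the limb. One injection could simply be postponing paralysis, so today's healthy count is only a ceiling.

In lyssavirus models, virus can return two to three weeks after dosing, and immunocompetent mice can die beyond two months. Experience differs between labs, and I must check whether this applies to our enterovirus.

Above all, I will follow these mice for months, scanning limb, spine and brain and treating rising brain signal as a warning. Survivors' tissues will get quantitative RT-PCR. I will keep the dosing days separate, expecting earlier to be better, though sparse evidence suggests exceptions.

I also need the antibody's half-life to calculate the fraction left, 0.5^(days since dosing/half-life). Treated mice without adaptive immunity and an equally neutralizing Fc-disabled antibody will help show what the host contributes. For now, I will report only that the animals are well at day twelve.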